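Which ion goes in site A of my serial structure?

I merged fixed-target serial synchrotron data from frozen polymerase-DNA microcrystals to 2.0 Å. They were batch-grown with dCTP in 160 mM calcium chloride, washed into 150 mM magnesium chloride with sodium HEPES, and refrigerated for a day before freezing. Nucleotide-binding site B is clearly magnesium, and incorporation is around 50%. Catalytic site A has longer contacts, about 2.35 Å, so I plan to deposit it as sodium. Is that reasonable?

Best answer: Try a calcium/magnesium mixture before sodium. Washing calcium out of the liquid does not guarantee that it leaves site A, where it can remain at around 70-80% a day later. Merging many crystals simply averages whatever stayed bound.

Your two signs of exchange do not settle this. Site B can become entirely magnesium while A keeps calcium, possibly because the B metal travels with the nucleotide. Your product built up all day, while the metal density reflects only what was there when you froze the sample.

Here is what I would do.

1. Write down every cation from purification through cryoprotection. Given your growth conditions, put alternative ions in A, with calcium at 0.7 and magnesium at 0.3.

2. Refine both occupancies, capping the sum at one and keeping their B-factors similar to those of the surrounding oxygens. Give site B and the reactant/product pair their own occupancy groups. Rerun with the ratio reversed to see whether you reach the same answer.

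3. Inspect your sodium model for a positive difference peak or a suspiciously low B-factor. Sodium and magnesium ions have 10 electrons against calcium's 18. Also refine calcium by itself to get an occupancy p. If the site is full, its calcium share is roughly (18p − 10)/8, so 0.56 would mean essentially none.

4. Remeasure the contacts with weak restraints. Magnesium sits near 2.1 Å, but sodium and calcium share the 2.3-2.5 Å range, and a calcium-rich mixture could give your value.

5. Make an anomalous difference map, ideally from longer-wavelength data. A peak at A favors calcium. A blank tells you nothing unless sulfur or phosphorus shows up.

The evidence behind that starting ratio is slim, and your enzyme may exchange fully. If you find no extra scattering, sodium is reasonable. Otherwise, deposit the mixture and describe its occupancies as estimates.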